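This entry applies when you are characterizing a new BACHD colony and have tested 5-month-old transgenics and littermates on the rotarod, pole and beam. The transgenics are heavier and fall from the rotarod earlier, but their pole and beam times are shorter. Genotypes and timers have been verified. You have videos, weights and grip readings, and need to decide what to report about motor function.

The results may all reflect impairment. BACHD mice can finish sooner than controls from 2 to 12 months, on the pole by roughly one to two standard deviations. Sliding, weak braking and eagerness to leave a height are possible but unproven causes. Ranking animals by time alone can therefore reward poor control.

1. Set your expectation by model, age and task. N171-82Q mice tend to descend quickly at 6 to 10 weeks, but males may be slow by 14 weeks, and females may fail to learn the task by 18. Expect heterozygous zQ175 mice to be slow at 6 months.
2. Check the procedure. Start mice head-up on a rough rod 15 mm wide and 80 cm long. Train one day and test the next, with five trials at least 30 minutes apart.
3. Rescore the videos, which matters most. Separate starting latency, turning time and total time, and count slides, falls and beam slips.
4. Examine your averaging. Taking the four shortest trials can favor slides, so also analyze only controlled descents and list exclusions for each genotype.
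5. Rerun the comparison with mutants within two standard deviations of mean wild-type weight. Obesity alone is unlikely to account for the speed.
6. Compare times with rotarod latency, slips, climbing frequency and grip divided by body weight. Uncorrected grip can flatter heavy mice. Report quick, error-prone runs as consistent with impaired control.
7. For later treatment work, choose a primary endpoint from those clearer measures, and count a shift toward wild-type as rescue. Allow about n = 16σ²/(fΔ)² per group for 80% power at a two-sided alpha of 0.05, where σ is the pilot standard deviation, Δ the genotype gap and f the fraction rescued. Estimate these by sex.

These expectations rest largely on one laboratory's work with previously untested mice, and results elsewhere are mixed. Keep tests two-sided and pilot your own equipment, particularly before retesting animals.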